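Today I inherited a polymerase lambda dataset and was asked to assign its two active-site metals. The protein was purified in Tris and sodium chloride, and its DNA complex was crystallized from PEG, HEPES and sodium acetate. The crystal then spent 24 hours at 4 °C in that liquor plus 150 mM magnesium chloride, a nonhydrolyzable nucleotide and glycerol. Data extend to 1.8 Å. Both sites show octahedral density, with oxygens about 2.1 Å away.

The usual first move is to put magnesium in both sites, and I want to see whether anything argues against it. It can go wrong when crystals grow in concentrated calcium, which may remain the main occupant of site A after a day of soaking, even once site B has exchanged and product has formed. With that history I would begin with a calcium/magnesium mixture. This crystal met no calcium during purification, growth or soaking, so there is none to retain. I will build magnesium as usual.

First, I will write down the metal ions that were available, which are magnesium and sodium. Site A could in principle be empty too, although I can see density there.

Second, I will place magnesium at A and B and refine each occupancy on its own, allowing neither to exceed one. I will keep the B-factors near those of the surrounding oxygens, since occupancy and B-factor can compensate for each other. A rerun from different starting occupancies will tell me whether the answer is stable.

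Third, I will inspect the difference map. A flat map and a sensible B-factor would mean that a ten-electron ion accounts for the scattering. Negative density would make me consider partial occupancy.

Fourth, I will relax the restraints and measure the bonds again. Sodium and magnesium ions both have ten electrons, so geometry has to separate them. Distances that stay near 2.1 Å support magnesium, while a drift to 2.3-2.5 Å would suggest sodium from the liquor.

Fifth, if Friedel pairs were kept separate, I will glance at the anomalous map. I expect no appreciable metal peak, though that absence means something only if sulfur or phosphorus is visible.

Provided these routine checks hold, I will hand back a model with two magnesium ions and approximate occupancies.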